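Reading quickly, I would assume that slow brain waves flip polarity nearer the surface in a two-week-old rat, since its brain is smaller. Under anaesthesia they actually flip deeper in sensory cortex, because immature middle layers leave a deep source dominant. Adult landmarks misplace the electrode.

Likewise, clear agar beside swimming Bradyrhizobium colonies can hold far more bacteria than experience with broth suggests, possibly because hazy agar conceals them. Both expectations import properties from somewhere else.

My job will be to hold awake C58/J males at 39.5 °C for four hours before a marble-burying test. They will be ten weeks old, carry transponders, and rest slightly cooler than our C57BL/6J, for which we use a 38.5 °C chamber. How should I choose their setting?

My only guide comes from a different population, so it will make these animals seem more familiar than they are. The 38.5 °C is my adult landmark or broth threshold. Adding heat for a cooler mouse would be like scaling for a smaller brain, worsening the error. I would be testing behaviour after overheating.

I couldn't have deduced it, but C58/J exceed 40 °C at that setting and hold 39.5 °C at just 33.5 °C. I will pilot three at 33.5 °C, read them every five minutes until steady, and raise the air by 0.5 °C only if they level off below target. I will turn it down as any nears 40 °C, and remove and cool any that is distressed or reaches 40.5 °C.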